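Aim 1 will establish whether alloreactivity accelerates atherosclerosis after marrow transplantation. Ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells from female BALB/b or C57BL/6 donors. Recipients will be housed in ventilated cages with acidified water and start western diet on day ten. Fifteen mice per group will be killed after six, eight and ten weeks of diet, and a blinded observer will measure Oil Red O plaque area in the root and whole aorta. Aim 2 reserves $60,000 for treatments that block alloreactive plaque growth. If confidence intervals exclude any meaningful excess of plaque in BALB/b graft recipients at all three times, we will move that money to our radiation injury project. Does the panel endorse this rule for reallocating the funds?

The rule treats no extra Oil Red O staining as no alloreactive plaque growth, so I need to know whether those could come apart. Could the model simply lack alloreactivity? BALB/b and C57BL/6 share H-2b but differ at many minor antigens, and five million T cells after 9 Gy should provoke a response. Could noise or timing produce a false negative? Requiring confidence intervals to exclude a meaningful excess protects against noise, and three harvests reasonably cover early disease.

Whose cells hold the lipid being stained? Early plaque consists largely of macrophage foam cells, and after 9 Gy their precursors come from the graft. One group therefore builds plaque with C57BL/6 macrophages and the other with BALB/b macrophages. BALB mice are comparatively resistant to atherosclerosis. If some of that resistance travels with marrow, it could lower the baseline while alloreactivity pushes plaque upward. The two could cancel at every harvest, however narrow the intervals.

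That possibility is enough to invalidate the rule, although it does not tell me how large the donor effect is. Results on that differ between laboratories, so it needs measuring in these mice.

I would not endorse the rule. Add recipients of marrow alone from each donor, fifteen per group at each harvest, and make the main comparison BALB/b marrow with versus without the five million T cells. The C57BL/6 pair checks whether adding T cells matters without a mismatch, and comparing the two marrow-only groups gauges the donor effect. Move the $60,000 only if the intervals exclude a meaningful increase from adding T cells to BALB/b marrow at all three times.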